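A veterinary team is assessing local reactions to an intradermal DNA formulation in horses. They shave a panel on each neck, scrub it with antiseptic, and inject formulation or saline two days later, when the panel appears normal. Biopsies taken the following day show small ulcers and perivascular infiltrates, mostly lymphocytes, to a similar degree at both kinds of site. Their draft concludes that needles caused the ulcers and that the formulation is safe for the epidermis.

Question 1. What else could explain the ulcers, and how would you check?

Answer. Shaving and scrubbing can themselves leave equine skin ulcerated and inflamed under the microscope days afterwards. Neither a short rest nor a normal appearance guarantees healing. Biopsy uninjected skin inside the panel and untouched skin outside it. Similar ulcers throughout the panel, with intact skin outside, implicate preparation.

Question 2. Does the safety conclusion stand?

Answer. It does not, because damage already present may mask damage from the formulation. Score each skin layer blind and assign only ulceration above background to treatment. Calprotectin cell counts may uncover a dermal response, especially in the reticular dermis, but they cannot establish epidermal safety.

Question 3. How should the team repeat the work?

Answer. They should consider gentle clipping before injection and save the razor for the moment before biopsy, leaving inflammation little time to arise. All injection sites need identical handling. Since this schedule is unproven, pilot biopsies should first confirm that it leaves control epidermis intact.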